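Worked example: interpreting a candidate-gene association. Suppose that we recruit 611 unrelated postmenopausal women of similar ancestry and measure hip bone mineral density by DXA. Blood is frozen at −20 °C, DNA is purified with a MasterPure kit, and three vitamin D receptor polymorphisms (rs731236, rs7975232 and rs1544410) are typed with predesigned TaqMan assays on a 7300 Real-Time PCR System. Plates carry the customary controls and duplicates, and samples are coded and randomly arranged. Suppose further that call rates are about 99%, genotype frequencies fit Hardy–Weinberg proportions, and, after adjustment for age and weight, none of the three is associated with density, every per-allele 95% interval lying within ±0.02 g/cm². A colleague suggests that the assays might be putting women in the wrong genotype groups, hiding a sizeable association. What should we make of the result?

The telling detail is that 99% of samples were called and the genotypes fit Hardy–Weinberg proportions. TaqMan assigns genotypes from clusters of two-colour fluorescence, and a poor assay usually leaves many samples uncalled or distorts the proportion of heterozygotes. Neither happened here.

Could unnoticed errors still hide an association? With coded, randomly arranged samples, mistakes would be unrelated to density and would pull the estimate towards zero, as the colleague fears. However, miscalling 1–2% of women would shrink it by only a few percent. Reducing a true effect of 0.04 g/cm² to near zero would require wholesale scrambling, which the controls and duplicates would expose. These three variants are also in strong linkage disequilibrium, so an effect missed by one faulty assay would tend to appear with another.

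The null result therefore stands. In this population, none of the three polymorphisms has a sizeable association with hip density. Per-allele effects beyond about 0.02 g/cm², roughly a sixth of a typical standard deviation, are unlikely, although smaller ones remain possible.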